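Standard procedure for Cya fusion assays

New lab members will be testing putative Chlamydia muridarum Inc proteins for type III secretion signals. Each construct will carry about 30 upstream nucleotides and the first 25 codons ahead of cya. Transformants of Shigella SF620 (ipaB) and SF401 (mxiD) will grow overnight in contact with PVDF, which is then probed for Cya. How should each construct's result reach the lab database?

1. Enter "signal" for an ipaB-specific halo, which needs no confirmation.
2. Never enter a negative from a plate. The majority of these fusions that lack halos do show secretion in liquid, so start liquid cultures of both strains for every one.
3. Harvest during exponential growth. Concentrate the supernatant 25-fold relative to the pellet and immunoblot both for Cya, so that export can be compared with production.
4. Always reprobe for cAMP receptor protein, which stays in the pellet unless cells lyse, and IpaD, whose release by SF620 verifies secretion.
5. Enter "unresolved" and repeat if the fusion is unexpressed, a control fails, or secretion-deficient SF401 releases it.
6. There is no established cutoff, so rerun faint bands alongside a known substrate and a cytosolic fusion of similar abundance. Require SF620-only release clearly exceeding the cytosolic fusion's, and repeat if the substrate fails too.
7. Enter "signal" when SF620 alone exports a clear share. Enter "no signal detected" for no export, export matching the cytosolic control, or just a trace despite very high expression.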